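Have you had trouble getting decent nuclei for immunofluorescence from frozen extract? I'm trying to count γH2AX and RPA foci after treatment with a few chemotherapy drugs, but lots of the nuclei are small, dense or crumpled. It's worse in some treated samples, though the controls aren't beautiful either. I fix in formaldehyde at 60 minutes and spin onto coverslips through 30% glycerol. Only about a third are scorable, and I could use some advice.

Frozen extract often assembles nuclei slowly or poorly, and that's my first suspect given your controls. Before fixing, check 2 µl with Hoechst at 30, 60 and 90 minutes.

- If nuclei are already small and dense, improve assembly. Use a freshly thawed aliquot, fresh energy mix, cycloheximide and about 1,000 sperm per µl, keeping additions below 10% of the volume. If they haven't rounded up by 90 minutes, try another batch or fresh extract.
- If they look good until spun, handling is crumpling them. Using cut tips, dilute 10 to 20 fold into buffer with 2% formaldehyde and fix for 10 to 15 minutes. Your cushion is standard, but try a gentler spin, around 1,000 g for 10 minutes in a swinging bucket, onto polylysine coverslips. Never let them dry.
- If treated samples remain worse, the drugs are probably disrupting assembly, as intercalators such as doxorubicin can. Etoposide added with the sperm can also stunt nuclei by trapping topoisomerase II on decondensing chromatin. This varies between labs, so compare nuclear size after early and late addition. For foci, add drugs once nuclei have formed (about 30 minutes in a good extract), fix 30 to 60 minutes later, and keep DMSO matched and below 1%.

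I wouldn't trust counts from the current third, since you may be excluding the most damaged nuclei. Set scoring criteria on the DNA channel and report the fraction excluded per condition. Where foci merge, as RPA often does in extract, measure mean nuclear intensity instead.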